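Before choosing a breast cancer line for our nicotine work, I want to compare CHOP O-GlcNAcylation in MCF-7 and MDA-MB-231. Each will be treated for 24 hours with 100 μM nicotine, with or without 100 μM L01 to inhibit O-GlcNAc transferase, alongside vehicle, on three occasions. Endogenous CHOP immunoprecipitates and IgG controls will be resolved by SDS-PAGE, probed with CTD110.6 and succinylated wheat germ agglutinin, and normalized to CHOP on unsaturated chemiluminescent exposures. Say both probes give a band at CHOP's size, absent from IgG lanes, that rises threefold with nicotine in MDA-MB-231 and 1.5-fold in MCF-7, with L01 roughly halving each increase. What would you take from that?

The first thing I notice is that both probes recognize terminal GlcNAc, so their agreement is a little less independent than it looks. CTD110.6 can bind truncated N-glycans and other GlcNAc-ended structures, and succinylated wheat germ agglutinin doesn't care much what the sugar is attached to. Could they both be seeing something other than O-GlcNAc?

For that, CHOP would need to carry one of those other glycans. But those are added in the ER and Golgi, and CHOP is a nuclear and cytosolic transcription factor that never enters that pathway. GlcNAc on such a protein is overwhelmingly likely to be O-GlcNAc. What about a contaminant, or plain sticking to protein? Antibody light chain runs nearby, at about 25 kDa, but it should appear in the IgG lanes too, and it wouldn't respond to treatment of the cells. Sticking to CHOP's polypeptide should follow the amount of CHOP, giving a flat ratio after normalization. Your ratio rises with nicotine and falls when the transferase is inhibited. An impostor would have to come down specifically with CHOP, run at its size, bind both an antibody and a lectin, and respond to L01. That's too much to ask, so I'm comfortable with the assignment.

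The partial reversal doesn't trouble me either, since L01 is a modestly potent inhibitor and I'd expect some transferase activity to remain in cells. And because you've normalized to CHOP on unsaturated exposures, the rise can't simply be nicotine inducing more of the protein.

So I'd take it that nicotine increases O-GlcNAcylation per unit of CHOP in both lines, through O-GlcNAc transferase, with the larger relative response in MDA-MB-231. Assuming the three repeats agree, I'd choose MDA-MB-231. A drop from threefold to about twofold gives you much more room to measure inhibition than a drop from 1.5 to about 1.25 in MCF-7.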